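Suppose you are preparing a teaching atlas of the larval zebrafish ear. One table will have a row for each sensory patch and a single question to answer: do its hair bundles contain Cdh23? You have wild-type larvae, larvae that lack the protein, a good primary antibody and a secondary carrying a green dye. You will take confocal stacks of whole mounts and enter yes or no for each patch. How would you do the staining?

Begin by asking which part of the cell supplies the answer. A dye-conjugated secondary has a known blind spot in these hair cells, because it misses the Cdh23 in the cell body, even in wild type. If you wanted to know whether a mutant loses that pool, you would be comparing two blanks. You would then need a biotinylated secondary, avidin-biotin-peroxidase complex and fluorescent tyramide.

Our table, though, asks only about bundles, and the ordinary secondary detects Cdh23 there. Whatever lies unseen in the cell body cannot change an entry. So we follow the routine procedure.

First, fix the larvae in paraformaldehyde, wash them and permeabilize them according to your established whole-mount protocol. Carry the larvae that lack Cdh23 through every step alongside the wild types.

Second, block them, and set aside some wild types that will receive no primary.

Third, incubate the rest in anti-Cdh23 at its usual dilution for this stain, and wash thoroughly.

Fourth, give every group the green secondary at its normal working dilution. Protect the samples from light, wash again and mount them with the ear accessible to the objective.

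Fifth, image each patch, using matching settings for wild types and controls. The deficient larvae tell you whether the signal depends on Cdh23, while the no-primary larvae show what the secondary and tissue contribute by themselves.

Finally, enter yes wherever wild-type bundles label clearly above both controls. Let a no mean that nothing was detected, and make no claim in the caption about the dark cell bodies.

Amplification would add several steps to reveal a compartment that has no column in our table. For this atlas, we use the conjugated secondary.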